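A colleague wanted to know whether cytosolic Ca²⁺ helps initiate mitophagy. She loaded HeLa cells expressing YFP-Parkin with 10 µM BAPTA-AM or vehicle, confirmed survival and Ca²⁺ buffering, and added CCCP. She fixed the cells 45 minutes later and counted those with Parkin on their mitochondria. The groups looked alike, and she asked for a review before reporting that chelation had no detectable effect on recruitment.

Her reading is sound. At 10 µM, BAPTA-AM can stall general autophagy, making retained mitochondria look like evidence of a mitophagy-specific need for Ca²⁺. Clearance experiments therefore need a dose chosen by blotting LC3 with and without bafilomycin. She measured Parkin recruitment, however, which precedes degradation and does not require it. She can keep her dose, calculate the percentage of cells with mitochondrial Parkin in each independent experiment, and report the difference from vehicle with a confidence interval. Her conclusion about recruitment can stand as written.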